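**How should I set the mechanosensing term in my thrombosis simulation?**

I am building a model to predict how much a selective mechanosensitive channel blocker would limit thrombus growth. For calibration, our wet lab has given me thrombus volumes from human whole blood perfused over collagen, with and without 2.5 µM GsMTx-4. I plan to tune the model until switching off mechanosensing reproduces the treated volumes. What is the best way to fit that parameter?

**Best answer**

Your calibration data come from whole blood, where ectonucleotidases keep the platelet ATP receptor P2X1 working. P2X1 helps thrombi grow, and your GsMTx-4 dose removes roughly 40% of its calcium response. Your fit would assign that loss to mechanosensing, so it could overpredict the benefit of a selective blocker.

Ask for new runs with each donation divided into solvent-matched portions: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 to block P2X1 (N), and both compounds (NG). The lab should first verify that NF449 eliminates the calcium response to 10 µM α,β-methylene ATP in apyrase-protected washed platelets.

Disable P2X1 in your model, then fit the parameter so that removing mechanosensing lowers volume by 100 × (1 − NG/N) percent. Also report 100 × (N − NG)/C, which expresses that loss against untreated blood. The pathways can overlap, so neither number translates exactly into drug benefit with P2X1 active. Carry that uncertainty, along with the spread between donors, into your predictions.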